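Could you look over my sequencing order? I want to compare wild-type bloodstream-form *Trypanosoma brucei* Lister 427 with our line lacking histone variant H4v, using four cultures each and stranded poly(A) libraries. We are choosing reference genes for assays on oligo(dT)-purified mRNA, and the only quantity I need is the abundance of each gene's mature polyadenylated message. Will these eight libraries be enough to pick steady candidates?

Keep poly(A) selection for all eight samples, because it collects the very molecules your assays will measure.

The H4v line would call for a different design if you were judging termination from antisense RNA. In bloodstream Lister 427, that deletion raises antisense nearly twofold along entire transcription units, and only rRNA-depleted libraries show it. The local peaks caused by losing the DNA base J show up only after poly(A) selection. Antisense comparisons therefore need both preparations, each with its own wild-type denominator. Your question concerns mature polyadenylated messages alone, so RNA outside that pool has no bearing on your choice.

Harvest the cultures at matched densities, treat the RNA with DNase, and process the two strains side by side. Count sense reads per gene and run your usual differential expression analysis on the raw counts. Favour well-expressed genes that vary little among cultures and have a fold change close to one with a narrow confidence interval. Skip multicopy families for which you cannot design specific primers. Go ahead and submit the order as written.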